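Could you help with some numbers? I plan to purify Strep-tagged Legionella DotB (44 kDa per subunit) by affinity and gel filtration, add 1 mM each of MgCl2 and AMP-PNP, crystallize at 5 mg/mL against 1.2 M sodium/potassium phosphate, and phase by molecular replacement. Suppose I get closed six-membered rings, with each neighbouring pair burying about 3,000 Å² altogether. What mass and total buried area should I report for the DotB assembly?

Let's follow DotB from the column to the coordinates. Affinity purification captures the tagged subunits, and gel filtration leaves behind aggregates and most smaller species. We then add nucleotide, concentrate and crystallize, which is where we might create or select an assembly that is rare in solution.

Could the ring be such a product? At 5 mg/mL we have about 110 µM subunits, and 1.2 M phosphate favours association. But for packing to explain the ring, its contacts would have to be incidental. Lattice contacts typically bury a few hundred to roughly a thousand square ångströms in total, whereas ours bury 3,000, or about 1,500 per partner, and repeat to close a ring. DotB also belongs to the PilT/VirB11-like ATPases, which characteristically work as hexamers. An artefact is therefore unlikely, and our gel filtration trace will provide a rough check in solution.

Next we follow the nucleotide. Molar phosphate could compete with 1 mM AMP-PNP and tie up magnesium, so we should model only what the density supports. That could affect which conformational state we describe, but even six bound nucleotides with magnesium add only about 3 kDa, near 1% of the mass. Likewise, disordered tags or termini vanish from the model while remaining part of the protein.

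Finally we count, using one ring regardless of how many subunits occupy the asymmetric unit. A closed ring of six has six neighbouring interfaces. Our 3,000 Å² already includes both partners' surfaces, so we neither double nor halve it.

We should report a homohexamer of about 264 kDa (6 × 44 kDa), burying about 18,000 Å² in total (6 × 3,000 Å²) at its neighbouring subunit interfaces. The mass is calculated for protein alone and assumes that the 44 kDa includes the tag.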